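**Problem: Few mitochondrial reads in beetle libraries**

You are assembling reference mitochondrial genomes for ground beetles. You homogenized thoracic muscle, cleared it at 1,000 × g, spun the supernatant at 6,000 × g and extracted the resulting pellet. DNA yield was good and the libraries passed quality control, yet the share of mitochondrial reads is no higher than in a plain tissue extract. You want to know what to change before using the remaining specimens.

**Likely cause:** You may have sequenced the wrong fraction. Clearing at 1,000 × g can leave plenty of nuclear DNA in suspension, which then sediments at 6,000 × g while many mitochondria remain above it. Moth thorax behaves this way, but beetles need their own check.

**Remedy:** Treat the second pellet as waste and add a harder spin.

1. Set aside some whole homogenate, clear the rest as before, and divide it into four tubes.
2. Spin one each at 2,000, 4,000, 6,000 and 8,000 × g. Too little force leaves nuclear material behind, and too much removes mitochondria with it.
3. Transfer each supernatant and pellet it at 13,000 × g. Allow 10 minutes at 4 °C per spin.
4. Assay all pellets and the homogenate by qPCR for a mitochondrial gene and a single-copy nuclear gene.
5. Calculate ΔCt = Ct(nuclear) − Ct(mitochondrial), then enrichment as 2^(ΔCt of pellet − ΔCt of homogenate).

Use the setting whose final pellet is most enriched while still supplying a library, and verify it with a small sequencing run.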